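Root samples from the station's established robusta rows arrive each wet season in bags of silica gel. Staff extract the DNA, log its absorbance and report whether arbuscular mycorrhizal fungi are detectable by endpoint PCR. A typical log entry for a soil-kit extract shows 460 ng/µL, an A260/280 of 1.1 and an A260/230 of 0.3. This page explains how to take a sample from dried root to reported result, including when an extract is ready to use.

Judge an extract by how it was made and whether it amplifies. Kit extracts with the values above are expected to work and must be tested before anyone replaces them.

1. Grind about 250 mg of fine roots in liquid nitrogen. Extract with a bead-beating column kit that has an inhibitor-removal filter, adding buffer if the powder absorbs it. We use this kit because CTAB preps, even with PVP, can fail despite somewhat better ratios.
2. Record the ratios, but reject nothing because of them or because genomic DNA looks diffuse. Absorbance detects compounds that may be harmless to Taq once diluted, so a purity cutoff throws away usable DNA.
3. Divide the reading by 20 to get the dilution factor. An extract reading 460 ng/µL is diluted 23-fold. It will probably hold less than the nominal 20 ng/µL, which is acceptable because the target is short and present in many copies.
4. Add 2 µL to a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR. Prepare a no-template control to reveal contamination.
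5. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
6. Pass the extract if it gives a distinct band near 300 bp and the control is blank. Faint, much smaller products are probably primer dimers. Only sequencing confirms what a band is.
7. Investigate failures with more template, less template and a spike of amplifiable DNA. A suppressed spike indicates inhibition, whereas a working spike suggests too little target.
8. Add predigestion with proteinase K and β-mercaptoethanol only when purity itself matters. It stretches extraction from 60–90 minutes to 2–3 hours without any proven gain in detection.

This procedure rests on limited evidence from colonised roots, so check a few extracts from each new batch first. Validate it separately for weakly colonised roots, quantitative PCR, long amplicons or community sequencing.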